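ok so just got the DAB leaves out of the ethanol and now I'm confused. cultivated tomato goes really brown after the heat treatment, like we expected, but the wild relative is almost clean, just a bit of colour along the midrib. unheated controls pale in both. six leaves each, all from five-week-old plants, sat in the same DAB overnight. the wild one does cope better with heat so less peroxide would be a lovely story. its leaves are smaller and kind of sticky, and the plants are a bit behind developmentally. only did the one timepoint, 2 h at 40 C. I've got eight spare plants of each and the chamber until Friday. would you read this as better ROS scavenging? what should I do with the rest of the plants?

Not yet. My first suspicion is that less DAB got into the wild leaves, since sticky, hairy surfaces can wet poorly and midrib-only colour fits limited uptake. They could also have stayed cooler through transpiration, or differ in developmental stage or peak timing. Even truly lower peroxide could mean less production rather than better scavenging.

Use two plants of each today to check uptake. Vacuum infiltrate leaflets with fresh 1 mg/ml DAB plus 0.05% Tween 20 until evenly water-soaked, then incubate in the dark. Include heated, unheated and positive control leaflets, the last pre-infiltrated with about 10 mM peroxide. If the wild positive control stays pale, the assay is failing, so try leaf discs. If heated wild leaflets now brown, it was uptake. If only the positive control browns, your difference looks much more convincing.

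Once staining works, heat four of each and keep two as controls. Take leaflets at 0, 0.5, 2 and 4 hours from the youngest fully expanded leaves, to match leaf maturity. Check leaf temperature with an infrared thermometer, and score brown area with plants as your replicates.

Freeze spare leaflets in liquid nitrogen at each timepoint and store at minus 80. You can then test scavenging with catalase and ascorbate peroxidase assays after Friday.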